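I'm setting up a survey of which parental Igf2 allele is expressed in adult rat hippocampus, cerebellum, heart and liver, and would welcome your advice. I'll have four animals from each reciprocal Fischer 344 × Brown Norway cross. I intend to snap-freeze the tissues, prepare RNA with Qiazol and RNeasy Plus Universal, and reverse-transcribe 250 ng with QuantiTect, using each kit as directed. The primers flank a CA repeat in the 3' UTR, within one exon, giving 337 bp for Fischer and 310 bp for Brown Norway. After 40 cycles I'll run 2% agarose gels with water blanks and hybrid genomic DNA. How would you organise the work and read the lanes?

Process the 32 samples in batches containing both crosses, and run each animal's four tissues together beside a ladder, water blank and hybrid DNA. Paternal expression gives 310 bp alone with a Brown Norway father and 337 bp alone with a Fischer father. Maternal expression gives the reverse, and both bands indicate biallelic expression.

The reciprocal crosses make this readable because an imprinted band switches size with the cross, whereas a strain preference stays the same. Look for agreement among the four animals in each direction.

With primers inside one exon, genomic DNA could mimic biallelic expression. However, your extraction includes gDNA Eliminator and QuantiTect adds a gDNA Wipeout step, so carryover is unlikely to account for a clear second band. Routine no-RT reactions will document that.

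Run the gels far enough to separate the 27 bp difference. The hybrid DNA shows how a true 1:1 template looks, including any repeat stutter or heteroduplex. Since 40 cycles is an endpoint measurement, score each tissue as paternal, maternal or biallelic, and describe unequal bands qualitatively.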